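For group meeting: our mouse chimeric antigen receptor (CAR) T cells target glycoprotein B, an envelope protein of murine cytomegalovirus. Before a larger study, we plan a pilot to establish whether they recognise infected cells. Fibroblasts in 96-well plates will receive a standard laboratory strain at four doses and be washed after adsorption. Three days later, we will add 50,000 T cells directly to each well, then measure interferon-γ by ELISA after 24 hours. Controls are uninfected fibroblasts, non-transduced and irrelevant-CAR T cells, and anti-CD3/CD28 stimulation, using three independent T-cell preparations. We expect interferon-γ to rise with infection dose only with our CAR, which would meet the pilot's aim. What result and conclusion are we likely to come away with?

The ELISA will tell me that T cells were triggered somewhere in the well, so I need to know what they will meet there. The wash removes the inoculum, but three days is long enough for this virus to replicate and release progeny. Since the T cells go in directly, they enter medium containing new virions and probably membrane debris, both carrying glycoprotein B.

Could I miss real recognition? Viral downregulation of MHC doesn't matter to a CAR. The highest doses might destroy the monolayer and flatten the response, but four doses give me some room, and anti-CD3/CD28 shows whether the cells can respond at all.

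Could I get the expected rise without recognition of infected cells? General activation by infection should also appear in the non-transduced and irrelevant-CAR wells, so that is covered. Released glycoprotein B is harder to dismiss. A soluble monomer would probably do little, but virions display many copies and could cluster the CAR, especially when stuck to plastic or neighbouring cells. That stimulus would rise with infection dose, be absent from uninfected wells and activate only our CAR, in all three preparations. It passes every control.

Infected cells may well display enough surface glycoprotein B to trigger the CAR themselves. I therefore expect a CAR-specific rise in interferon-γ, perhaps levelling off at the top dose. But I could conclude only that the CAR responds to something in infected cultures, which falls short of the pilot's aim.

Washing would remove much of the accumulated material, although more will be released during the 24 hours, so I also need to see what that material does alone. If washed infected cells stimulate much more strongly than their medium, direct recognition is well supported. If the responses are similar, it remains unresolved, particularly as transferred virus will start new infections.

I would run the pilot with two changes: gently wash the monolayers just before adding T cells, and test the removed medium, cleared of cells, on uninfected fibroblasts with our CAR T cells added immediately.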